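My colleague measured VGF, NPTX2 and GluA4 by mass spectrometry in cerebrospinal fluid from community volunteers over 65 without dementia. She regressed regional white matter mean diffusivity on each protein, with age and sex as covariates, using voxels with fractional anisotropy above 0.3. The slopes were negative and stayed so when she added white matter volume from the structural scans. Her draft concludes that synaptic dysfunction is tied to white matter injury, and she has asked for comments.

The conclusion is premature, because ventricular size could produce the same slopes. Enlarged ventricles may lower protein concentrations by dilution and raise measured diffusivity by contaminating voxels with fluid. Neither her threshold nor her volume covariate excludes that.

She should regress total ventricular volume on intracranial volume, save the standardized residual as V, and inspect its relation to the proteins and to diffusivity. The essential revision is to refit every protein and region with V added, in an unchanged sample. A reassuring answer for one protein does not clear the other two.

Her table should give the coefficients before and after, their confidence intervals, and the fraction lost, 1 − (after / before). She should also repeat the analysis without anyone who has mild cognitive impairment.

Slopes that persist can be reported as independent of ventricular size. Those that fall substantially should be called inseparable from ventricular enlargement. That wording matters, since support for the mechanism is still slim and V may also absorb true neurodegeneration.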